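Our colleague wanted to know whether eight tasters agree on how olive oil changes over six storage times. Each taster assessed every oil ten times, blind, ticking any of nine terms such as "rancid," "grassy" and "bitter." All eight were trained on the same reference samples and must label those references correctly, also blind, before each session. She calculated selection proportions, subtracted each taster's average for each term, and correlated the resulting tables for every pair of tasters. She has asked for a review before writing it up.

The analysis suits this panel, and she can go ahead.

The thing to check with checklist data is whether a term means the same to everyone. Untrained tasters may notice an identical change while one calls it "stale" and another calls it "rancid." Their changes then fall in different columns, and a term-by-term correlation understates agreement even after the averages are subtracted. In that situation, one would calculate distances between oils within each taster's table and correlate the distances.

Here, however, everyone learned the terms from the same references and demonstrates that usage before every session. The columns are comparable, so a rise in "rancid" for one taster should be matched by a rise in "rancid" for the others. Her correlation tests exactly that, and it retains information about which attribute changed.

She should report the mean pairwise correlation. Because each taster appears in several pairs, the confidence interval should come from a jackknife that leaves out one taster at a time.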